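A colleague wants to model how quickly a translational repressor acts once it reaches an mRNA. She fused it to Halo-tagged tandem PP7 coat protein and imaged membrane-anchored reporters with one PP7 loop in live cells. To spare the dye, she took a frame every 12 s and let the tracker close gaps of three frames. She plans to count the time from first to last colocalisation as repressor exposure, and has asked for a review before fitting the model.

The exposure times need remeasuring before the model can use them. Although its affinity in vitro is nanomolar, this coat protein can leave a loop within a few seconds in cells, and another molecule then takes its place. Her long tracks probably join separate visitors and count empty intervals as exposure, making the repressor seem slower than it is.

She should label with about 1 nM ligand and pilot 100 ms exposures every 0.3 s, adjusting the interval to a tenth of the mean dwell or less. She should segment on and off states with minimal gap closing and fit the on-times, allowing for undetected short visits and truncated tracks. Signal loss counts as dissociation if the RNA stays visible, laser power barely changes dwell, and a tenfold weaker loop shortens it. Her fusion may have its own kinetics.

Recruitment needs a separate movie with 100 nM ligand, taken every 2 s for 5 min, scoring any visit of at least 8 s. That fraction is not time occupied, and sparse labelling hides most visitors. The model should treat exposure as intermittent, with total occupancy still to be determined.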